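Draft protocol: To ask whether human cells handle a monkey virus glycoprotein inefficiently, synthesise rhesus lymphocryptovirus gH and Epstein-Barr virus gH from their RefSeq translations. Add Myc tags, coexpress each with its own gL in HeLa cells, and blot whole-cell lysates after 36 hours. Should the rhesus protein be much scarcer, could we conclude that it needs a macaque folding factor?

Comments: This inference requires the archived sequence to be the natural one. Wherever a gene is made from an unconfirmed record, the record's faults become properties of the protein and invite biological explanations. Here the rhesus construct should indeed give little protein, apparently supporting your idea and sending you after a factor that may not exist.

RefSeq rhesus gH carries a probable assembly error around residue 614. The protein remains full length and highly similar to its relatives, but it loses a cysteine and its expression is severely impaired. Matched constructs cannot separate that from a host effect, so amend the protocol as follows.

1. Obtain the independent long-read sequence of the same strain. The submission behind RefSeq doesn't count.
2. Align both versions with several homologues and examine every differing residue.
3. Build the resequenced gH, changing only the disputed segment, and express all three constructs with gL.
4. Compare unsaturated bands across dilutions of equal total protein.
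5. Pursue host factors only if a deficit survives correction and checks of transfection, gL expression and solubility.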